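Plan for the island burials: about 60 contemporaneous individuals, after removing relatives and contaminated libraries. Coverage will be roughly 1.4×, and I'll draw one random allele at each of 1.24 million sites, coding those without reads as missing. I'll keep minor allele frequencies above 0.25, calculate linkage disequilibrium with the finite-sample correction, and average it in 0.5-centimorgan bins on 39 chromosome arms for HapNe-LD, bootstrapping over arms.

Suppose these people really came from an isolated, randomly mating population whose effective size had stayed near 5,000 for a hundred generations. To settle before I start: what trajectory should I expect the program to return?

The first thing I'd size up is the missing data. At 1.4×, Poisson sampling leaves about 25% of sites unread, so a pair of sites is observed in about 57% of individuals, or roughly 34 of your 60. Uneven capture will lower that somewhat. To distort the trajectory, missingness would have to create correlations that depend on genotype, or be left out of the sampling correction. Here it is largely independent of genotype, and HapNe-LD accommodates missing calls, so the main cost is precision.

Drawing one allele also weakens the signal, reducing the expected squared correlation to about a quarter of its diploid value. Ignoring that would inflate population size severalfold, but the program is designed for pseudo-haploid data. Just make sure it treats your calls that way, and that any statistics you compute yourself follow its scaling and use the individuals actually observed for each pair.

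Is enough signal left? At an effective size of 5,000, the drift contribution to r² at 1 centimorgan is roughly 1/(4Nc), or 0.005, falling to a little over 0.001 with single-allele sampling. That is below the sampling floor of about 0.03 for one pair, but the floor is corrected for, and you are averaging very many common-variant pairs across 39 arms. The signal should be recoverable. Contemporaneous burials from an isolated, randomly mating population also avoid the spurious long-range disequilibrium that structure or admixture would introduce.

You should expect an approximately flat trajectory near 5,000 diploid individuals, which appears as about 10,000 if the output is in haploid units. Time will run backwards from the burials. The bootstrap intervals will be wider than with high-coverage genomes, particularly in the last few generations and towards the oldest end, and small wiggles within them shouldn't be read as events. The coverage gives no reason to expect a false collapse or expansion.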